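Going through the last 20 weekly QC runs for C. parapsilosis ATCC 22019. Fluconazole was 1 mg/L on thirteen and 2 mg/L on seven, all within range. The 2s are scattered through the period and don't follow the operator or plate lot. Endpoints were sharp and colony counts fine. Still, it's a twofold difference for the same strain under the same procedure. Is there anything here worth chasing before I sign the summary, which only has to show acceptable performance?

No, there is nothing to chase, and you can sign it. Broth microdilution is normally reproducible to within one doubling dilution either way, which is why QC ranges span three or four dilutions. Twenty results on two adjacent values is good performance.

The twofold difference is simply the smallest step the test can show. If the strain's endpoint lies close to 1 mg/L, tiny differences in inoculum or incubation will leave that well inhibited in some weeks and growing in others, when it reads as 2.

For the summary, you could write: "Fluconazole MICs for C. parapsilosis ATCC 22019 were within the acceptable range in 20 of 20 weekly runs (1 mg/L in 13 and 2 mg/L in 7), with no trend or association with operator or plate lot. Performance is acceptable and no corrective action is required."

Carry on with weekly QC as usual.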